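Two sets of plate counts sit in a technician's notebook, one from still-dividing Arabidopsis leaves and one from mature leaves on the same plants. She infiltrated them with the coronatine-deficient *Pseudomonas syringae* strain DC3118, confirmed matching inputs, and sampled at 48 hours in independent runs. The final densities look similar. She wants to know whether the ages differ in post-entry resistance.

Final log density is starting log density plus growth, so with matched inputs, subtracting final values gives the growth difference. That difference can understate resistance differences when bacteria make coronatine, which probably suppresses salicylic acid defenses. Her strain makes none, so the ordinary comparison applies.

She should calculate young minus mature mean log₁₀ CFU/cm², with a confidence interval accounting for runs. A narrow interval around zero supports similar resistance under her conditions. Age effects vary between labs, so she should check that her runs agree and report what she finds.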